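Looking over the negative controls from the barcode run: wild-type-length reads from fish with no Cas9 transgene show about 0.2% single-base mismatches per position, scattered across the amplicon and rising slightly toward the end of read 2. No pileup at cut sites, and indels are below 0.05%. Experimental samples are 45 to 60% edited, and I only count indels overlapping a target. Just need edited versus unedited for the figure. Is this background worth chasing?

No, it isn't worth chasing. Scattered mismatches at about 0.2% per position, rising toward the end of read 2, are ordinary sequencing error with a little PCR error mixed in. Cas9 activity or contamination from edited samples would give indels concentrated at the cut sites, and you don't see that.

Because you count only indels overlapping a target, those substitutions don't enter your edited fraction. The relevant background is the control indel rate of under 0.05%, which is at least 900 times lower than your signal. Subtracting it wouldn't visibly change the figure, and there's no need to resequence or add error correction.

For the figure, I'd do the following:

- Plot the percentage of edited reads with one point per fish, and show the no-Cas9 controls alongside, processed with the same settings.
- Define unedited as having no indel at a target, rather than perfectly matching the reference. At your error rate, roughly 40% of 250-base reads would carry at least one mismatch, so an exact-match rule would discard many good reads.
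- State the rule and the background in the legend, for example: "Reads were scored as edited if an indel overlapped a target site. Controls lacking Cas9 had indels in fewer than 0.05% of reads."

The mismatches would only matter if you later called individual alleles for lineage trees, where they can split one barcode into several apparent ones. Defining alleles by their indels alone largely takes care of that. For edited versus unedited, go ahead and make the figure.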